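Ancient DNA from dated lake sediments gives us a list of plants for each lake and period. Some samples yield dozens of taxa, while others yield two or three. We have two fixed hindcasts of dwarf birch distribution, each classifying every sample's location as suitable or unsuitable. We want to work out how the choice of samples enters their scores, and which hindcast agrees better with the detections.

Preservation varies by place, so taxon counts may track predicted suitability. Among birch-free samples, let fraction w be taxon-poor, and let p and r be the predicted-suitable shares of poor and rich samples. Specificity is 1−wp−(1−w)r. Dropping poor samples leaves 1−r, a loss of w(r−p). Among detections, the same argument gives a sensitivity gain of w′(r′−p′). Thus, when rich samples favour predicted habitat, the true skill statistic (sensitivity plus specificity minus one) falls if that loss exceeds that gain. Measure these shares, then raise the taxon minimum stepwise to test whether the hindcasts' ranking holds, without expecting better discrimination.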